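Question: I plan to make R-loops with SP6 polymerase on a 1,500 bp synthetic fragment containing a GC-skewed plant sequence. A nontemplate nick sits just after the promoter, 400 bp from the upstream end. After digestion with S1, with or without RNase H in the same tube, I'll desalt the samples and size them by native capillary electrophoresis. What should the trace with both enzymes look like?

Best answer: Salt from the S1 buffer can distort capillary injection, but you are already desalting.

More relevant is that you will withdraw one strand from a three-stranded structure in which another is untethered. An untethered strand may have paired elsewhere by then, leaving the third with no partner. Yours would be a template abandoned by both RNA and nontemplate DNA, so if you expect one clean peak, you might mistake informative fragments for degradation.

In a similar plasmid system, the nicked strand often pairs with itself, seemingly through hairpins, and RNase H increases S1 cleavage by uncovering a gap. Your sequence may fold poorly and simply reanneal, so treat this as a possibility to test. Run a DNA folding prediction downstream of the nick, and set S1 to barely cut nicked, untranscribed material. If gaps of 100–200 nucleotides form, you should see a large full-length peak, a narrow 400 bp peak ending at the nick, and a downstream hump around 900–1,000 bp. Check that the last two fade when you omit nicking, transcription or either enzyme.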